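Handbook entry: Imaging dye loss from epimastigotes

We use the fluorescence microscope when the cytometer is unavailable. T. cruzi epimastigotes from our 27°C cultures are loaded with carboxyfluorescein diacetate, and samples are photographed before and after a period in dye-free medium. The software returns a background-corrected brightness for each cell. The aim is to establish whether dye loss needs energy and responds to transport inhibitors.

1. **Set one heat block to 37°C and another to 27°C, and run every condition in both.** This matters most. At growth temperature, inhibited cells can resemble controls whatever instrument reads them. Warming improves separation, probably by speeding export, while the cooler set represents the insect host.
2. **Prepare about 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571 separately in RPMI.** Weaker doses can miss inhibition.
3. **Give other cells 40 mM azide for an hour in glucose-free PBS.** Keep them and their controls in PBS so that glucose cannot restore their energy.
4. **Load with 5 µM dye for 30 minutes in the blocks, with inhibitor or vehicle.** Chill an aliquot, since loading differences can mimic blocked export.
5. **Spin, then incubate for 30 minutes in prewarmed, dye-free medium with the same inhibitor.** Wash into cold PBS to slow further loss, and image at a fixed exposure.
6. **Score the percentage above the matched control's 95th percentile, minus the control's own percentage.** Each temperature needs its own baseline.
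7. **Confirm viability at 37°C.** Damage also alters retention.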